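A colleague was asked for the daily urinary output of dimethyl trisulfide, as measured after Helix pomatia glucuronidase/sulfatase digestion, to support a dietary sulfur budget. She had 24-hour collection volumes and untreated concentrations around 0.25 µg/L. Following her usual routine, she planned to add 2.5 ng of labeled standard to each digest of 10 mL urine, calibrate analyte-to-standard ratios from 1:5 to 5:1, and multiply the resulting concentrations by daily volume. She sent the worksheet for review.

These daily outputs would probably rest on extrapolation. Digestion can raise dimethyl trisulfide roughly sixteenfold despite its lack of a conjugation site, putting a typical sample well beyond 5:1. She should include that increase in the spike: 0.25 ng/mL × 10 mL × 16 = 40 ng, added after incubation. The factor is provisional and may shift with diet, so she should first digest several of her own urines and adjust toward 1:1. Only concentrations within the calibration range should enter the budget, described as released or formed by treatment.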